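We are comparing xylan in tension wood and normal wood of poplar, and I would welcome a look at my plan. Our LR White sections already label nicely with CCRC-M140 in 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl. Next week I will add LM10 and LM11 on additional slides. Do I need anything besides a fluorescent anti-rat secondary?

You also need a second buffer. Make the same phosphate solution with 100 mM NaCl (5.84 g/L), and use it for all LM10 and LM11 washes and their secondary dilution. Keep CCRC-M140 as it is. At 500 mM, LM antibodies may bind unreliably, which could pass for reduced xylan or a poor secondary. Should they look faint, first compare neighboring sections in both buffers at equal exposure, with positive and no-primary controls. That also checks whether this advice, drawn from one laboratory's Arabidopsis work, holds for your wood.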